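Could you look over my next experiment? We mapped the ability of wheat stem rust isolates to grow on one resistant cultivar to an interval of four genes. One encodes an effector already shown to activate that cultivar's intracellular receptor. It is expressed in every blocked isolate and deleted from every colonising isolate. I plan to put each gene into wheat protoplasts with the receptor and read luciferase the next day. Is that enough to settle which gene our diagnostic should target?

Yes, go ahead with the pairs. That design fails when colonising isolates still express a recognisable effector and the mapped gene suppresses the response to it. Finding such a gene requires receptor, effector and candidate in the same cells. Your validated effector is inside the interval, however, and its deletion accounts for every colonising isolate. There is nothing left for a suppressor to explain.

Clone the four genes from a blocked isolate without their signal peptides, along with any differing alleles that colonising isolates retain. Use protoplasts from wheat lacking the receptor, and choose a receptor dose that does not kill on its own.

In each preparation, run receptor alone, receptor with each candidate, and each candidate without receptor. Balance total DNA with a neutral plasmid. Divide each paired signal by the receptor-only signal, and repeat with independent preparations.

The effector should lower luminescence only when the receptor is present. If it does and its neighbours do not, design your diagnostic around the deletion, with a conserved fungal gene as an amplification control.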